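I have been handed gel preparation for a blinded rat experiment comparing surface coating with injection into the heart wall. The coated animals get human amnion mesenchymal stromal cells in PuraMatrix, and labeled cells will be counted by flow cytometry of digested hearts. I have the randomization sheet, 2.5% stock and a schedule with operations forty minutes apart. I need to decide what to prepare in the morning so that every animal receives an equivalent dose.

My instinct is to make one big batch at pH 7, but NaOH would clump the peptide and cost me cells. Could I sonicate it smooth? The cells would survive and a slide test would look fine, yet the coat would be nearly gone in an hour. We would blame the delivery route for my preparation.

So I will add no base. Each tube gets 29 µL of sonicated stock and 11 µL of 36% sucrose, which does not start gelation. When the surgeon exposes a heart, I will gently mix in a million cells in 40 µL of Hanks' balanced salt solution for dropwise spreading. That makes about 0.9%, inside the 0.8–1.0% window.

These cells cope with the resulting pH of 4–5 for an hour. Longer holds are untested, so every rat gets a fresh mix. The evidence on neutralizing is slim, and I want my own checks first: dead-cell staining against saline at 10 and 60 minutes, then labeled cells on a heart an hour after closure.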